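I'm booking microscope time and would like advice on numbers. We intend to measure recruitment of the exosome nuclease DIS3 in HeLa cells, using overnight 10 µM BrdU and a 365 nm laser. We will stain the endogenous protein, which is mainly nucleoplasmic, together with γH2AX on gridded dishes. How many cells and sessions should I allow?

You needn't fear counting cells that the laser missed, since γH2AX identifies the damaged ones. The schedule depends more on whether your protein is stockpiled somewhere, because a dense reserve can dominate an image and probably restricts the supply to lesions. That problem affects DIS3's fellow nuclease EXOSC10, whose stripes are easily missed until it is freed from nucleoli. It needs staggered one-hour treatments with 40 nM actinomycin D, kept selective for RNA polymerase I because blocking polymerase II impairs recruitment.

DIS3, however, is already in the nucleoplasm and gives clear stripes untreated, so allow no pretreatment time. Book three independent experiments, irradiate 20–30 cells per preparation, and report the percentage of γH2AX stripes containing DIS3 in each.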